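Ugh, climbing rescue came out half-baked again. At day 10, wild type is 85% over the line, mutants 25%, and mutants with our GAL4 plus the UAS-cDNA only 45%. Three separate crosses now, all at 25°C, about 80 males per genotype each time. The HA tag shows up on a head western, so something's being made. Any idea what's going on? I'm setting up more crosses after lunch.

My best bet is that your GAL4 misses some of the cells that need the gene, or is too weak in them. Three crosses make that partial recovery believable, but a head western can't tell you which cells make the protein, and says nothing about the nerve cord or muscle.

Here's what I'd set up after lunch, likeliest cause first:

- Test coverage by putting the cDNA under da-GAL4, nSyb-GAL4 and Mef2-GAL4 in the mutant. Better rescue with one tells you where to look.
- Test dose by raising your current cross at 22, 25 and 28°C, with controls at each. Improvement when warmer argues for a second UAS copy. Improvement when cooler, or poor climbing when you express the cDNA in wild type, suggests too much protein.
- Test for a second mutation by putting your allele over a deficiency or an independent allele. If those flies climb better than your homozygotes, do the rescue in that background.

Include mutants carrying only the driver and only the UAS, since background or leaky expression could account for the 45%. Score at day 2 or 3 as well, because good early rescue that fades suggests waning expression or decline in uncovered cells. If your GAL4 uses the gene's own enhancer, the fragment itself might impair climbing and mask rescue, so test the driver alone in wild type and switch to an unrelated one if those flies climb poorly.

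If everything plateaus, suspect the HA tag or the isoform, and move to an untagged cDNA or a genomic rescue construct.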